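A hasty reader, seeing normal virus yield from cells kept in an acidification inhibitor, would decide that the virus has no use for acidic compartments. But the same inhibitor, first added during rapid replication, can depress yield severely. Compensation during long treatment is one possible explanation, and injury from a sudden pH shift is another.

A late sample can be equally deceptive in zebrafish larvae. A kinase inhibitor suppresses phosphorylation of the enzyme's target at first, but the signal can recover despite daily dosing, possibly because more enzyme accumulates. In each case, the effect of a new treatment is a poor forecast of the effect of a sustained one.

The following case calls for such a forecast.

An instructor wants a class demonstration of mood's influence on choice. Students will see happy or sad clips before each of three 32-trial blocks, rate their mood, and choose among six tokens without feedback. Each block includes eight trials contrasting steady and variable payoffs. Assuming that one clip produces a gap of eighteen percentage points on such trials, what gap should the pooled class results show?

Predicting eighteen would extend a first response across repeated exposures, over which responses commonly diminish. The recurring clips take the inhibitors' position, and token choice is the outcome that may return to normal. Expect a smaller gap, from which the class might wrongly learn that mood barely matters. The analogy supplies neither a mechanism nor a size.

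What is known of mood clips is that ratings can keep responding while the effect on choices contracts with each block. If each block retains 45% of the previous effect, a rough planning figure, the pooled fraction is (1 + 0.45 + 0.45²)/3, or 0.55. That leaves about ten points and roughly triples the students needed. The instructor should put all 24 payoff trials after the first clip and present that block's comparison.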